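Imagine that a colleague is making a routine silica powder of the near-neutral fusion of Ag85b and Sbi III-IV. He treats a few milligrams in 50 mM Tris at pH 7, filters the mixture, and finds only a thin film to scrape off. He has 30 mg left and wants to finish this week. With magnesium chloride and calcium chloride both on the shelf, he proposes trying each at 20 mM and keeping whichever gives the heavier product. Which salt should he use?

A quick weighing would count silica as though it were captured protein. With this fusion in Tris, magnesium increases the precipitate but leaves most of the protein behind. Calcium is the better salt, since it captures most of the fusion and preserves activity. It is still only a fallback, because its performance at scale and its heat protection are not established.

His best choice is 50 mM glycine at pH 7.4. Plain Tris fails with this construct despite the basic domain, whereas glycine captures nearly all of it, more than calcium does. The released fusion remains active in vitro. Glycine might encourage silica growth, or it might just allow the pH to drop.

He should first make duplicate 1 mL reactions at 1 mg/mL in glycine, in Tris, and in Tris with calcium, each with a protein-free blank. After adding prehydrolysed tetraethyl orthosilicate at 1:50, he should measure the pH and wait an hour. He should then spin at 14,500 × g, wash with 200 µL of water, and assay the supernatants and washes against buffer-matched standards. The best condition is the one with the least protein in those liquids, whatever its solid weighs.

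Before committing the stock, he needs to see that a 0.7 µm filter retains the particles. The large reaction should match the small one's pH, and he should assay its filtrate while collecting. The retained solid needs 24–48 hours to dry.

Finally, under hydrofluoric acid precautions, he should release 1 mg for an hour in 0.5 mL of 50 mM Tris at pH 7 mixed with 0.5 mL of 190 mM sodium fluoride at pH 2.9. After buffer exchange, he should compare recovery with input and verify that the fusion is intact and active.

He should drop magnesium, plan the batch in glycine, and keep calcium in reserve.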